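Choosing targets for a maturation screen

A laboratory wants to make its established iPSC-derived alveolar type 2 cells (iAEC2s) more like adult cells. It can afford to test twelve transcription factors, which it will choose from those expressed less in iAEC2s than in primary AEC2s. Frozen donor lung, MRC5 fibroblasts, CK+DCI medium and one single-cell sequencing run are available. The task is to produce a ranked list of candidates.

The ranking is useful only if the sequenced iAEC2s have kept their usual identity. Growing both populations on MRC5 seems fair, because primary cells require that support in CK+DCI. However, a week with these fibroblasts reduces SFTPC and NKX2-1 in iAEC2s and makes some KRT17-positive. The screen could end up targeting deficits that the comparison itself created.

Therefore, derive the list from feeder-free iAEC2s. Start primary cocultures 21 days before capture. Plate the faster iAEC2s at 400 cells/µL in Matrigel seven days before capture, adjusting these working dates until confluence matches. Give both CK+DCI on alternate days. At harvest, add uncultured AEC2s from the same donors, since cultured primary cells also lose maturity. Collect live epithelial cells regardless of SFTPC reporter signal.

Rank factors by their deficit against both primary references, comparing within cell cycle phases because proliferation accompanies lower maturation. Candidates may still reflect unequal feeders or culture duration.

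The feeder response is documented for just one combination of iPSC line, fibroblast and medium. Check other combinations by measuring SFTPC and KRT17 after a week with and without feeders.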